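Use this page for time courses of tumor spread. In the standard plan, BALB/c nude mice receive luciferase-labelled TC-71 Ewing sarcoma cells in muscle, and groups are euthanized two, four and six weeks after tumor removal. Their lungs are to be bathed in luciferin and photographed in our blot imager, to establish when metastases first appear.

A lung registers only when enough tumor light reaches the camera. With intramuscular A673 Ewing sarcoma in BALB/c nudes, imaging misses microscopic lung metastases that stained sections reveal. If TC-71 behaves likewise, you will date its spread too late.

1. Confirm that the cells glow, since unlabelled cells give no signal.
2. Image about ten untreated animals' lungs, then section them all for hematoxylin and eosin staining. Labs get differing results, so you need your own comparison.
3. If dark lungs contain tumor, score the whole time course from sections.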